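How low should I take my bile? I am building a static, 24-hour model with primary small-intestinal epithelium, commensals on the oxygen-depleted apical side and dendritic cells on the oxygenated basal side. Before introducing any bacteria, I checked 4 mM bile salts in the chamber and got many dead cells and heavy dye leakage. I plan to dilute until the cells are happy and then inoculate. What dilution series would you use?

Try 4 mM with the bacteria before abandoning it. Bile can kill hypoxic epithelium, and commensals without bile can overgrow and breach it, yet the two together can leave it intact. Diluting until sterile wells survive may leave too little bile to restrain your inoculum.

Set up 0, 2, 4 and 8 mM bile salts, each with a quarter as much phosphatidylcholine, both sterile and inoculated. Use your dendritic cells and final oxygen conditions. Sterile 0 and 4 mM wells in air will show what oxygen contributes.

Read live/dead staining, Lucifer Yellow permeability, basal cytokines and strain abundance by viability qPCR. A dose passes when its inoculated wells match the hypoxic wells with neither addition for survival and leakage, within replicate variation. The bile-only and bacteria-only wells do not have to pass. Take the passing dose closest to 4 mM. If a combined well fails, check that its inoculation worked.

The evidence is thin and the mechanism unknown, so repeat this whenever your donor or community changes.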